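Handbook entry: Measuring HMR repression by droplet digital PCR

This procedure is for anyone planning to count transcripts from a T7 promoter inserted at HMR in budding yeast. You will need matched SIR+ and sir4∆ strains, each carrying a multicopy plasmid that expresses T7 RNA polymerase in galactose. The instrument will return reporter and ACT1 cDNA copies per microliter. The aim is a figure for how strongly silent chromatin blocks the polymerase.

The most important choice is when the cells meet galactose. This reporter is repressed about 200-fold two hours after induction, but only about 2.5-fold during continuous growth in galactose. Nobody knows why. The extra RNA is really in the cells, so more precise counting cannot correct for it.

1. Grow both strains in 2% raffinose with plasmid selection and no galactose, to an OD600 of about 0.7. This leaves the polymerase uninduced until you are ready.

2. Grow the same strains without the polymerase alongside them, because the derepressed reporter makes some RNA on its own.

3. Take an uninduced sample as your baseline. Add prewarmed 20% galactose to a final 2% and start a timer.

4. Top up with galactose medium as the cells grow, so that density stays steady between samples.

5. Collect an early time course that includes two hours. Expect sir4∆ transcripts by 30 minutes and a peak near four hours. Confirm that the two-hour sir4∆ signal is strong, since the ratio depends on it.

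6. Immunoblot for the polymerase. Unequal induction could otherwise pass for a difference in silencing.

7. Reverse transcribe total RNA with random primers and run the droplets. A protein assay cannot substitute, because these transcripts yield no detectable functional protein.

8. Divide reporter copies by ACT1 copies, allowing for dilutions, to correct for input. Fold repression is the normalized sir4∆ value divided by the normalized SIR+ value. If SIR+ is undetectable, use the detection limit in its place and report a lower bound.

9. Before adopting continuous growth for routine runs, compare it with two-hour induction in the same strain pair, harvested at the same density. Adopt it only if the ratios agree. If the early repression is much stronger, keep to timed induction and write the induction time beside every ratio.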